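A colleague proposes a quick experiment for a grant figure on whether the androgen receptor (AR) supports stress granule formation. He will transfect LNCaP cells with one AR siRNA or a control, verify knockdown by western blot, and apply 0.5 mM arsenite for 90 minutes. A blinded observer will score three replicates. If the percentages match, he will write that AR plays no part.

Matching percentages would not justify that sentence. AR siRNA delays assembly under mild combined stress, but the gap closes by 75 minutes and is lost above about 100 µM arsenite. His dose and his endpoint would each conceal it.

He should pretreat both groups for 24 hours with enzalutamide, initially 10 µM, then apply 20 µM arsenite and fix at 30, 60 and 75 minutes. Vehicle and single-agent wells should confirm that granules need both agents. I would approve that version, provided any lag is reproduced with an independent siRNA before AR gets the credit.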